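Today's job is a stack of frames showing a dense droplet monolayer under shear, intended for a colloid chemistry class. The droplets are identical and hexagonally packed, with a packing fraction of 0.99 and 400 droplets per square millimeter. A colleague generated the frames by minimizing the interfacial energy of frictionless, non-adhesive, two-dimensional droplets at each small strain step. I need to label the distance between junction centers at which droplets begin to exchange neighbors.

A hasty correction borrowed from laboratory emulsions would make my label about twice too large. In real, confined layers, contacts can collapse while about one junction width is still flat, so there I would check the threshold against movies and yielding.

These frames, though, were computed from the ideal, ordered equilibrium model that the classical rule describes. Its contacts shrink smoothly until the junctions touch. I can use ℓ = 2.0√((1−φ)/ρ) directly. With packing fraction φ = 0.99 and number density ρ = 400 per square millimeter, my label is 10 micrometers.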